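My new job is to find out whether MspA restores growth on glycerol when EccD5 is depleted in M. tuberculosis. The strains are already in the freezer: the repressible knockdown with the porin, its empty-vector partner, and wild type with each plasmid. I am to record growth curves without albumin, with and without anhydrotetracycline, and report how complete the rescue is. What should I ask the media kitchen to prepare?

Normally I would order standard 7H9, but that makes rescue look partial. Its zinc and its copper each inhibit this porin-carrying knockdown, although its iron does not. The strain lags even unrepressed, while wild type with MspA looks healthy. Removing copper alone probably won't help enough, because zinc remains.

I will request homemade base with 0.5% glycerol and 0.01% tyloxapol, lacking zinc sulfate, copper sulfate, ferric ammonium citrate, sodium citrate and albumin-dextrose. Wild type grows less well there, so I will score rescue against wild type in that same broth.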